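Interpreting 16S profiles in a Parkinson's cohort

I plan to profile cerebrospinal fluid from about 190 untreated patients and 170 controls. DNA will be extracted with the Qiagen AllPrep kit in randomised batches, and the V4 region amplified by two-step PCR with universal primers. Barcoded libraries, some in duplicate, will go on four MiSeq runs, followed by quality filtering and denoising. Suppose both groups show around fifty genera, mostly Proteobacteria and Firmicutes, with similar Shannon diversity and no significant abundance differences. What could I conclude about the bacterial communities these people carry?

If your conclusion proved wrong despite agreeing duplicates and balanced batches, I would look first at where the DNA came from. Cerebrospinal fluid is normally sterile, so there is almost no bacterial template to compete with DNA from extraction columns, PCR reagents and skin at lumbar puncture. Universal primers and two rounds of PCR will readily turn those traces into libraries.

Contamination only needs to exceed the genuine signal, which here is probably close to zero. Around fifty genera dominated by Proteobacteria and Firmicutes is entirely plausible as background. Randomisation spreads it evenly between groups, duplicates can reproduce it, and denoising retains it because the sequences are real. Similar diversity and abundances are just what that would produce.

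You therefore could not conclude that these people carry similar communities, or any community in their cerebrospinal fluid. The likeliest reading is that you profiled reagent and handling contaminants, and it says nothing about their gut bacteria. Include collection blanks, extraction blanks and no-template controls across batches, measure 16S copies by qPCR, and use a diluted mock community to establish your detection limit. Only taxa clearly exceeding the blanks and confirmed independently would merit interpretation. Otherwise, report no bacterial DNA detectable above background in either group.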